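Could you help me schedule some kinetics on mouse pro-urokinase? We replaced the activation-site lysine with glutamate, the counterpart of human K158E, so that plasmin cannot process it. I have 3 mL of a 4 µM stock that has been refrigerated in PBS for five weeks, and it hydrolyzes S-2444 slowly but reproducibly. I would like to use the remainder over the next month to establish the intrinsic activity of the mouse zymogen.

A slow rate like yours can come from many weakly active zymogen molecules or a few fully active two-chain ones. Human K158E resists plasmin, yet urokinase itself apparently cuts it after Glu158 at 4 °C. A percent or two of active enzyme overwhelms an intrinsic signal of a few tenths of a percent. The evidence is limited and concerns the human protein, so check yours with a new batch.

Straight after purification and dialysis, put it in PBS, pH 7.4, containing 10 mM benzamidine. Before every session, concentrate one portion while it is inhibited, then remove the benzamidine by size exclusion, since carryover lowers rates. Assay at once and throw away the excess.

Begin with 100 nM protein and 50 µM substrate at 37 °C, including a blank and two-chain mouse enzyme. Divide the blank-corrected rate by that of equally concentrated two-chain enzyme to obtain the apparent active fraction. Run reduced and unreduced gels too, because the column retains no ability to separate the two forms.

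Track that fraction from day zero. If it climbs beyond replicate error, replace the batch, however clean the gels look.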